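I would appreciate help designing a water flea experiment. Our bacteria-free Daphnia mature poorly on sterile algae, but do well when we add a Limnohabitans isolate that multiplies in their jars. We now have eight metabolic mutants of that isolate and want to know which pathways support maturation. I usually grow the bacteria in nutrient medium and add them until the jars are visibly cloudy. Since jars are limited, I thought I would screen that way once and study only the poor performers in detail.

Spend your first jars on a small inoculum of all eight mutants. Daphnia filter and digest bacteria, so a cloudy jar holds a meal produced in your nutrient medium. That meal could make a defective strain look normal, and you would discard it. I am extrapolating from sparse evidence in mosquito larvae, so comparing doses will be your check.

Begin with the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, plus bacteria-free controls. Pick the lowest density at which animals mature reliably, aiming for 10³. Wash and dilute the cells in sterile rearing medium. Multiply target density by jar volume and divide by stock density: 40 mL at 10³ needs 400 µL of a 10⁵ CFU/mL stock. Verify by plating, and give every jar the same algae.

Record survival and time to maturity, and plate water and washed animals as they age. Mutants that reach normal numbers but support maturation poorly are your candidates for complementation. Those that remain scarce need intermediate doses before you can interpret them. Afterward, test whether 10⁸ CFU/mL rescues the candidates.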